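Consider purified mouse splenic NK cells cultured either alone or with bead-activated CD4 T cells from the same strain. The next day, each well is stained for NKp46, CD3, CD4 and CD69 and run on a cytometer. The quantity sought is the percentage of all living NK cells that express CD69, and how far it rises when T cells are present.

A gate estimates this percentage correctly only if the cells it keeps represent all NK cells. Contact with activated T cells can deposit CD3 on NK cells, which may also become CD4-dim. A double-negative gate then drops a fraction f of them.

Let R be the percentage positive among those kept, and E the percentage among those dropped. The true value is (1 − f)R + fE. The gate reports R, so its error is f(R − E). In NK-only wells, f is near zero. In mixed wells it may be substantial, and because contact also activates, E probably exceeds R. The rise would then be underestimated.

Removing this error requires an identity assigned before contact. Verify NK purity, label with 5 µM CFSE for 10–15 minutes at room temperature, quench, wash and only then plate. Score CD69 on all live, CFSE-positive singlets, confirming NKp46 and applying no CD3 or CD4 exclusion.

This reasoning rests on limited human evidence. Measure f, R and E within the labelled population to learn how much it matters in mice.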